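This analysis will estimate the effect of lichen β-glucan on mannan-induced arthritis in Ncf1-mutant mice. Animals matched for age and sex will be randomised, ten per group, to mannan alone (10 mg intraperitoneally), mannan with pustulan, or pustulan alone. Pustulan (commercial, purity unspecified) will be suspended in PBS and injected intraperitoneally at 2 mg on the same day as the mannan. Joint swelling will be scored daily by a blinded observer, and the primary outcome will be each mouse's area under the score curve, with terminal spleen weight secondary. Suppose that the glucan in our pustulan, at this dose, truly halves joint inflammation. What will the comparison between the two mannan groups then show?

Mice given mannan with pustulan should have a mean area under the score curve about half that of mice given mannan alone, provided that scores track inflammation roughly proportionally. We will report the ratio of means with its 95% confidence interval. If the standard deviation is about 35% of the control mean, a rough planning assumption, ten mice per group give 85 to 90% power. Spleen weight need not follow the joint scores, because glucan can itself enlarge the spleen.

The unspecified purity raises the question of whether something else in the preparation could hide the benefit. To do so, it would have to worsen arthritis about as strongly as the glucan suppresses it. Lichen mannans are plausible impurities, but even at 10% by weight they would add only 0.2 mg to the 10 mg already injected. Trace endotoxin would contribute nanograms, whereas substantial aggravation would more likely require micrograms, meaning a heavily contaminated lot. Nothing here suggests that, and the pustulan-only group will show whether the material provokes swelling by itself. Purity bears mainly on identifying the active component, which in this scenario is already taken to be the glucan.

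The straightforward expectation therefore holds. The combined group should show roughly 50% less cumulative joint swelling, with sampling scatter around that figure, and the difference will probably be statistically significant.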